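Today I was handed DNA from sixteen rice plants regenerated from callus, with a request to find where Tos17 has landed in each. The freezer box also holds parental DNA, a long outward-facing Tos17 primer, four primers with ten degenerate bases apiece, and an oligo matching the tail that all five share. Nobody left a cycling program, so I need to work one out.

My instinct is to anneal low throughout, but that would let degenerate primers amplify the whole genome. A flank presumably needs just one of their rare priming events, while junk needs two, so I should ration their chances. I'll pair each with the Tos17 primer, run 20 linear cycles at 72°C and only two at 60°C, then dilute 25-fold for tail-only PCR. Crisp bands should be junctions without nesting. Since the precedent is only maize, I'll include single-primer controls and remove a permissive cycle if a degenerate primer alone gives bands.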